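A pump slowly fills a mouse colon to high pressure over ten minutes, and a blocker of the peptide substance P dampens its nerves' firing. With the customary quick inflation the drug appears idle, probably because too little peptide is released.

An incubator can matter as much. A drug that fails against Cryptococcus yeast in air can work in 5% carbon dioxide, as in tissue, possibly because the yeast's membrane changes. Both effects need an accompanying condition that the standard test omits.

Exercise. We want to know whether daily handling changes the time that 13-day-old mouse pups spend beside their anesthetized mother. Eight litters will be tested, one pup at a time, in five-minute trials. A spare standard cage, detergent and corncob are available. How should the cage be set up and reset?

Solution. Moving to a test cage strips away context, and a response that relies on context may then go unseen. Approach is our drug effect, and nest odor our carbon dioxide. Omit it, and both groups could score near zero, concealing any effect of handling.

Specifically, most pups may freeze on wholly clean bedding although their mother is present, probably because it feels foreign. Reserve soiled bedding from each litter's cage. For every trial, blend 30 cc with 100 cc of clean corncob and spread it evenly, so that no patch competes with the mother. Between pups, discard it, wash and dry the cage, and lay more of that litter's mixture.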